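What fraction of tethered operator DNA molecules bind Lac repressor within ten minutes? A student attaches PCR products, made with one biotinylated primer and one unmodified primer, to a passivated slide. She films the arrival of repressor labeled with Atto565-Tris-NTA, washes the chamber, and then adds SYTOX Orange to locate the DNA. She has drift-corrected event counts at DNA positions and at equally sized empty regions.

Events at a DNA position come from true binding, chance surface landings, and any attraction between the protein's label and a mapping dye. That third source would justify cutting the dye off before adding protein. Here the DNA carried no dye until filming ended, so ordinary background correction applies.

Let p be the true bound fraction and b the fraction of empty regions with events. Assuming independence, a DNA position stays dark with probability (1 − p)(1 − b). Setting this equal to 1 − f, where f is the observed fraction, gives p = (f − b)/(1 − b).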